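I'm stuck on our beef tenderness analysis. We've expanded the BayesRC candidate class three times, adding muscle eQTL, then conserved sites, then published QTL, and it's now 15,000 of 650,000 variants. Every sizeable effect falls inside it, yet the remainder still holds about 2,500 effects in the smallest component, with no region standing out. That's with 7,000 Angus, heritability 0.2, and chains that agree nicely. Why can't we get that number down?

That number may stay high even if your class contains every causal variant. With 7,000 animals and heritability 0.2, tiny effects are barely distinguishable from zero, and the other 635,000 variants offer plenty of linked substitutes. The count also depends heavily on the prior, even when chains agree.

This leakage varies greatly, and tenderness is polygenic, so the 2,500 could also reflect real background. Simulate replicate traits on your genotypes at heritability 0.2, first with all causal variants inside the class, then with increasing fractions outside, and refit. If the all-inside runs leave about 2,500 outside, your count can't establish missed loci, or exclude them. If they leave far fewer, real background is likelier.

Meanwhile, I'd stop expanding the class, since that dilutes its enrichment. Report variance per class with credible intervals, alongside the simulations, and compare prediction against plain BayesR in held-out sire families, keeping the background in. If any published QTL came from these same animals, leave those out of the class for that comparison.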